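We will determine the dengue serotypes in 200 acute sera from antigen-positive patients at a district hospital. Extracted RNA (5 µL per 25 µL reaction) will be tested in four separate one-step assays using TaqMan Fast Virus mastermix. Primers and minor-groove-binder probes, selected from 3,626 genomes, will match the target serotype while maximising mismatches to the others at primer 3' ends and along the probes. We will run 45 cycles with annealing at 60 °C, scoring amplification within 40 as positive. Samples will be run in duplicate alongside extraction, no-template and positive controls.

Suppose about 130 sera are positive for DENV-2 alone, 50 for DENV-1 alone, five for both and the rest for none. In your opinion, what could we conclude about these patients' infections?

Let's imagine our assignments were wrong despite clean controls, and work backwards. One assay could be detecting another serotype, which a matched positive control wouldn't reveal. But we have deliberately mismatched both the primer 3' ends and the probes, and minor-groove-binder probes discriminate well. Appreciable cross-reaction would also give widespread double positives, whereas 180 of our 185 positives react in just one assay.

Those five doubles could still reflect trace carryover from a strong sample during extraction, which a blank elsewhere could miss. That is plausible if the second signal is very late, although genuine co-infections are unsurprising when two serotypes circulate together.

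Our controls also can't see a local variant that escapes its primers. Designing from 3,626 genomes makes that unlikely, and only 15 sera are untyped. Low viraemia is the likelier explanation for those, since antigen can outlast detectable RNA.

So we can conclude that DENV-2 predominates among these patients, with about 65% positive for it alone, 25% for DENV-1 alone and 2.5% probably co-infected. We would confirm those five by re-extraction and, ideally, sequencing. We detected no DENV-3 or DENV-4, and we should report the remaining 7.5% as antigen-positive but untyped.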